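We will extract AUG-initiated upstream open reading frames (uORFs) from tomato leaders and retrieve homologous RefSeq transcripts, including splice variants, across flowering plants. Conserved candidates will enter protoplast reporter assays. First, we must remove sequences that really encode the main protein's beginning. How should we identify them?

Comments: this step rejects candidates before anything else examines them. If its rule demands a property that some true cases lack, that class vanishes. Peptide searches allowing only two uncut sites likewise never score many real products of a hurried digest.

Here the tempting demand is separation from the main ORF in all distant relatives. Yet a genuine regulator can be fused in about a quarter of homologous transcripts, across lineages, and would be dismissed as misannotated. Instead:

1. Calculate fused / (fused + separate), using at least ten transcripts.
2. Score known regulators, confirming that the plant cutoff of 0.3 retains them.
3. Set aside ratios of 0.3 or more.
4. Mark candidates just below it as unresolved, and include them in the reporter assays.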